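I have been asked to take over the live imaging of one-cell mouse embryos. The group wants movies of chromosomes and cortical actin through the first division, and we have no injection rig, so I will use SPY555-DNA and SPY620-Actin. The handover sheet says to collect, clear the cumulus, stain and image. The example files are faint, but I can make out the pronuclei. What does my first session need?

Ordinarily I would add dye or turn up the laser, but either could perturb division. These embryos still have their zona pellucida, and taking it off reportedly makes labeling much stronger, even with such small dyes. I will therefore watch a few at a time in acid Tyrode's, retrieve them the moment the zona disappears, wash them through KSOM and then stain. The inherited exposures might now saturate, so I will reset them on zona-free embryos. This is only one laboratory's observation, so I will check it against intact siblings at matching, unsaturated settings.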